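Quickly read, RNA tests on a few organs suggest that the mouse line Ucp1-CreERT2 acts only in brown fat. A broader survey with a fluorescent reporter also reveals activity in a few cells of the brain's choroid plexus. Specificity is known only for the places that were examined.

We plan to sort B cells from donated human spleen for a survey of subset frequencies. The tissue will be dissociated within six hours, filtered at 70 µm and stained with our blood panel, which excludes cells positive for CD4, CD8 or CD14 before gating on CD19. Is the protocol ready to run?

An exclusion rule is moving to a new organ, whose resident cells may share markers that seemed exclusive elsewhere. Blood corresponds to the short list of organs, and splenic B cells to the unsampled site. Any carrying CD4 would be silently undercounted.

Run a pilot first. In rats, most splenic marginal zone B cells carry CD4, nearly half at T-cell brightness, so CD4 exclusion should remove them and spare follicular cells. Mice differ, and for humans this is only a suspicion.

1. Stain unseparated splenocytes with each exclusion antibody in its own channel.
2. Inspect marginal zone and follicular B cells separately.
3. Drop any antibody that stains either, using CD3 to exclude T cells if CD4 fails.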